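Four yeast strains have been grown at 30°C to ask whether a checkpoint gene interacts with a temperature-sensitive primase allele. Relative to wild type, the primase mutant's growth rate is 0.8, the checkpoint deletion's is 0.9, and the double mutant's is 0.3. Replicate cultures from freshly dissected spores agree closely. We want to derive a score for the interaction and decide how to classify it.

If two mutations act independently, each retains its own fraction of growth, giving an expected rate of a × b. The interaction is therefore ε = observed − a × b.

Regaining an unstable protein, perhaps through a suppressor, adds a positive term to observed growth. That is why an unexpectedly healthy double calls for a blot at restrictive temperature. Here, however, the double falls far below the expected 0.72, a deficit that restored primase would not explain. Score it normally: ε = 0.3 − 0.72 = −0.42. Report a negative interaction, with uncertainty estimated from the replicates.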